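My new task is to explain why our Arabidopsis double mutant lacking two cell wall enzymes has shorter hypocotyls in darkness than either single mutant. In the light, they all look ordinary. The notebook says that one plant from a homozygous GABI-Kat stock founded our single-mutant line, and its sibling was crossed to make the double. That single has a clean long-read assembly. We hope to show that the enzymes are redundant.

Two different siblings founded these lines, so the clean assembly covers only one branch. The other sibling could have carried a large rearrangement beside the insertion, invisible to genotyping PCR and harmless in the light.

Before claiming redundancy, I will get long reads from each line's assayed seed batch and assemble the locus separately. I will also divide windowed coverage by the genome median for several hundred kilobases in both directions. A stretch near 1.5 or 2, instead of 1, would suggest a duplication, which I would test for cosegregation with short hypocotyls.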